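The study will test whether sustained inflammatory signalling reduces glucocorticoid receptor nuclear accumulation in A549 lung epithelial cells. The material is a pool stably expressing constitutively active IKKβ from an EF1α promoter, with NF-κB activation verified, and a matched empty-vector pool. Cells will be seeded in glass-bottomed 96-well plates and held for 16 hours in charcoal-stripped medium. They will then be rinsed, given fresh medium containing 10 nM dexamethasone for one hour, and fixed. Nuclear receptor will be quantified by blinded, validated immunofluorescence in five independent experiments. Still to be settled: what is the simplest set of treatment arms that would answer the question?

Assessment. The quantity of interest is the rise in nuclear receptor caused by dexamethasone, compared between the two pools. Active IKKβ could alter receptor abundance or resting distribution, so a lower nuclear signal after treatment would be ambiguous alone. Each pool needs its own unstimulated baseline. Further arms are justified only if something else could plausibly create or conceal a difference.

One candidate is unequal ligand supply, since the pools may differ in cell number or steroid metabolism. A 100 microlitre well at 10 nM holds about 600 billion dexamethasone molecules, against roughly two billion receptors in 20,000 cells. Binding cannot appreciably deplete that excess, and this relatively stable steroid is unlikely to be substantially metabolized within an hour. The concentration is also near enough to the receptor's affinity, a few nanomolar, to give a clear response without overwhelming a change in sensitivity. A dose series is unnecessary for the question asked.

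Another is carryover from the preceding incubation. Inflammatory signalling can change cortisone conversion to cortisol, but charcoal stripping leaves little substrate, and rinsing dilutes it further. The rinse also removes secreted cytokines, yet the kinase remains active inside the cells, so no cytokine replacement arm is needed.

Dexamethasone might also suppress the inflammatory stimulus during the assay. However, EF1α-driven expression does not depend on NF-κB, and existing kinase should largely persist for an hour. Receptor entry takes minutes to tens of minutes, mostly ahead of feedback requiring new protein, and follows days of sustained signalling. With activation already verified and a matched vector pool available, parental cells or an inhibitor would add little to this comparison.

Four arms should very likely suffice: empty vector with vehicle, empty vector with dexamethasone, active IKKβ with vehicle, and active IKKβ with dexamethasone, all receiving the same rinse and solvent concentration. The test is whether the dexamethasone-induced increase is smaller in the IKKβ pool, with the five independent experiments serving as the replicates.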